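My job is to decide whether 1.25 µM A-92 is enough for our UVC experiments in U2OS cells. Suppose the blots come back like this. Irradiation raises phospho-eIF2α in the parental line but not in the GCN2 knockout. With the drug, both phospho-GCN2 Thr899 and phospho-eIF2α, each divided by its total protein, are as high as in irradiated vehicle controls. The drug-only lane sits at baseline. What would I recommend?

A stubborn Thr899 band can mislead when A-92 has already prevented the phospho-eIF2α rise. That happens in irradiated U2OS cells, though not in every lab's hands, which is why I check both signals. Here the substrate is phosphorylated as strongly as ever, and the knockout ties that response to GCN2. The readouts agree, and the ordinary reading holds. I would call 1.25 µM ineffective under these conditions and move up in twofold steps, keeping both blots and a drug-only lane at each concentration.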